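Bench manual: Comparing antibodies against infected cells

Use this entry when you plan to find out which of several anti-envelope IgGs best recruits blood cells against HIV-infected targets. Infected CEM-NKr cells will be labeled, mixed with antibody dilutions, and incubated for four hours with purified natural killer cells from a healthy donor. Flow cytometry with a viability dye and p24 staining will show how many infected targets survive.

1. Use CEM-NKr as planned, because this assay measures killing by NK cells. The line can fail to register phagocytosis by primary monocytes, an application that needs local testing since experience varies by lab. That has no bearing on cytotoxicity.
2. Hold the effector-to-target ratio constant, as it affects killing.
3. Run the routine wells with irrelevant IgG and without antibody to capture nonspecific loss.
4. Calculate killing as 100 × (1 − live infected targets with test IgG ÷ live infected targets with irrelevant IgG).
5. Compare the antibodies by their titration curves.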